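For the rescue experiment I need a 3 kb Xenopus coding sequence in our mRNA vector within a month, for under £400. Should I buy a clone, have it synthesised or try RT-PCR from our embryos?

I'd buy a full-length clone if one exists. Search Xenbase, then ask the European Xenopus Resource Centre about stock and delivery. This is usually well within budget and leaves time to subclone, and some clones already come in vectors suitable for making mRNA. Check the species and, for laevis, the L or S homeologue, and sequence it on arrival.

If nothing can arrive within ten days, go straight to RT-PCR. Make oligo(dT)-primed cDNA from 1 µg of RNA from a stage that expresses the gene well. Amplify with Q5 or similar for about 30 cycles with two-minute extensions, assemble into your vector, and sequence three or four whole plasmids. Allow two weeks. Primers are cheap enough to order today as a backup.

Cloned synthesis of 3 kb could stretch both your budget and your deadline. Two or three synthetic fragments assembled yourself may fit, and are best if the transcript is scarce or needs extensive recoding. Check the reference against RNA-seq and orthologues before ordering.

Build resistance to your knockdown into the cloning primers. For a translation-blocking morpholino, omit the native 5′ UTR and put silent changes in any coding sequence it covers. A splice-blocking morpholino usually needs no changes.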